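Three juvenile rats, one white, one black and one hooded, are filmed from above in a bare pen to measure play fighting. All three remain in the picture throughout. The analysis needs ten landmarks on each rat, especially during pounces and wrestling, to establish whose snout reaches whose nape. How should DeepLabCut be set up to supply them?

Create a single-animal project and put identity into the part names: `white_snout`, `black_snout` and so on, giving 3 × 10 = 30 parts.

To derive this, follow a point through multi-animal mode:

P(correct) = P(detected) × P(assembled correctly | detected) × P(linked correctly | both).

Wrestling makes assembly and linking ambiguous, so points vanish, and extra labeling barely helps. Since coats already reveal identity, the network can detect each named point directly, eliminating both later stages. It can still guess wrongly, and evidence beyond mice is thin, so compare correct points on hand-labeled, held-out bouts.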